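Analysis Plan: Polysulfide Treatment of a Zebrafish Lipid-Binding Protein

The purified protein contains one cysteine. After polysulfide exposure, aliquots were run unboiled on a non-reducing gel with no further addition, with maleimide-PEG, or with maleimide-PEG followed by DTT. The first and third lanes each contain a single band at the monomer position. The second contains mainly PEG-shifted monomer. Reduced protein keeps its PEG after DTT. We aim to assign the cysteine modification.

We will interpret the reversible shift in the usual way, as support for a persulfide or longer sulfur chain. That reading can fail when polysulfide first links subunits into a covalent dimer, which labeling then splits into PEGylated monomers. Here, the treated aliquot without label already runs entirely as monomer, so there is no dimer to split. A lone cysteine also rules out an internal bridge. We will therefore make the assignment from the existing gel, without further crosslinking controls, and leave the number of added sulfurs unspecified.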